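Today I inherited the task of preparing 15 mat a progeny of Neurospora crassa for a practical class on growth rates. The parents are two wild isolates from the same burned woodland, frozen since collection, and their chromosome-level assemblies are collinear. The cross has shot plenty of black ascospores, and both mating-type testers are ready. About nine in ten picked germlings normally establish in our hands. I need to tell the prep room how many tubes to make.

Can I plan on half being mat a? I would doubt it if either parent were a heavily mutagenized production strain or had known rearrangements. Spore death can then make linked alleles scarce despite random picking, and I would need an unselected count from the cross before setting the batch size.

These parents are untreated wild isolates with matching chromosomes, so that concern does not apply. The ordinary 1:1 expectation is reasonable, and a separate pilot would be needless work.

With p = 0.5, I need 30 established cultures on average. For about 95% assurance of getting 15, I want the smallest n with np − 1.645√(np(1−p)) ≥ 14.5. At n = 39 the left side is about 14.4, and at 40 it is about 14.8, so 40 will do. Dividing by 0.9 and rounding up gives 45 picks.

I will request 45 tubes, heat-activate the ascospores as usual, and pick germlings without regard to size. Then I will score them against both testers and note the ratio with the class stocks.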